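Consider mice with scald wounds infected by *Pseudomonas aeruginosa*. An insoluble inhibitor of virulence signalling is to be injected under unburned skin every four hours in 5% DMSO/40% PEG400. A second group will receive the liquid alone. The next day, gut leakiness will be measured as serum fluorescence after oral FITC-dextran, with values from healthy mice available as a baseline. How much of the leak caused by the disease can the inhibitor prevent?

Ordinarily one subtracts the drug group from the vehicle group, but that measures benefit only on whatever disease the vehicle leaves. PEG400 stops *P. aeruginosa* growing at about 35–40%, and this mixture can reduce organ counts, inflammation and leak even when injected remotely.

Let D be the untreated leak above baseline. Suppose the vehicle removes a fraction v, and the drug removes a fraction d of the remainder. Controls show D(1 − v), and treated mice show D(1 − v)(1 − d). Their difference is dD(1 − v), although we wanted dD.

If v is one half, the difference halves, requiring roughly four times as many mice at unchanged scatter. Dividing by (1 − v) is unsafe, because proportional action was only our assumption.

We must therefore make v nearly zero. Try 10–20% w/v aqueous sulfobutylether-β-cyclodextrin, and check it for slowed bacterial growth. Evidence on vehicles is sparse, so estimate v by piloting against equal-volume saline in infected mice on the intended schedule. Proceed only if the shift is small beside dD, keeping both controls.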